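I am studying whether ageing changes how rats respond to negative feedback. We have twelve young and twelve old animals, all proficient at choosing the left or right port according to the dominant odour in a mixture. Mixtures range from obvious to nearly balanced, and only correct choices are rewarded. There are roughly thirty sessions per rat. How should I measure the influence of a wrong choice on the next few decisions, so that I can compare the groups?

Proficient animals make a disproportionate share of their errors during bouts when they stop using the stimulus and keep visiting one port. Pooled data can therefore show repetition even if attentive rats switch, and an age difference in bout frequency could pass for a difference in feedback use. Make the comparison within engaged trials your main result.

1. Within each session, code right as +1 and left as −1. Let win_k be the choice k trials ago if rewarded, and err_k that choice if wrong, each zero otherwise. For each rat, fit seven lags: logit P(right) = session bias + odour terms + Σ(a_k·win_k + b_k·err_k). Negative b_k indicates switching.

2. Plot b_k against lag, and repetition probability against the number of consecutive errors. A positive plateau in the first plot or a climb in the second suggests contamination.

3. Fit a GLM-HMM, a hidden Markov model whose states each have a logistic choice rule, with odour and bias as inputs. Try one to four states from several starting points, and choose by likelihood on held-out sessions. Each favoured port may need its own state. If one state does equally well and neither warning appears, pooling is fine.

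4. Label states as engaged if they have steep psychometric curves and few errors on obvious mixtures. Assign trials at a posterior probability above 0.8, and try other cutoffs too.

5. Refit engaged and disengaged trials separately, retaining each trial's true predecessors. For both ages, show these and the pooled weights, with intervals across rats and error counts. Engaged errors may be scarce.

6. Redraw both diagnostic plots for engaged trials. Then simulate rats with each group's state dynamics but no history effects, and rerun everything. Your weights must stand out from this null, since discarding repetitive runs can itself produce switching.

Support for the reversal comes from a single task, so never adjust the states to obtain it.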